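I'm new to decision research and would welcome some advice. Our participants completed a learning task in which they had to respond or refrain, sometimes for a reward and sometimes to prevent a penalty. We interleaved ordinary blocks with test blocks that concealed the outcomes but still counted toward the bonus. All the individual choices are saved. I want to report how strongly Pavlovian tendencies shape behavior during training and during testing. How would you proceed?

Start by predicting a larger bias in the test blocks. They look like a neutral view of what people learned, but concealing outcomes can itself change behavior. Responding tends to fall for penalty cues while hardly moving for reward cues. That can add something like 40% to measured bias, even while overall accuracy edges upward.

1. Find each participant's accuracy in each condition and block. Calculate bias as (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win). Keep training and test scores separate, and use the training scores for comparisons with feedback-only experiments.

2. Inspect all four conditions, which matters most for interpretation. Expect little movement in go-to-win, a drop in go-to-avoid, a small gain in nogo-to-win and a larger gain in nogo-to-avoid. Part of the extra bias can thus come from more correct answers. Report these changes with overall accuracy and go minus nogo accuracy.

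3. Fit accuracy ~ action × valence × block type × centered block number as a mixed model. Set nogo, avoid and test to +0.5, and go, win and training to −0.5. A positive action × valence × block type estimate means more bias during testing. Include its participant random slope if estimable, because omitting it can exaggerate precision.

4. Estimate the trend over blocks, as testing follows training and practice need not shrink bias. Compare each test block with its neighbors in case learning is nonlinear.

5. Repeat the analysis as a trial-level logistic regression to learn whether the effect depends on using percentages.

6. Weigh two causes. Unseen consequences may lower perceived control and favor Pavlovian responses. Alternatively, general caution may inflate the score while go-to-win stays near ceiling. Compare models allowing go bias, Pavlovian weight or both to differ by block type, and measure or manipulate perceived control next time.

The evidence behind this prediction is narrow, so rely on your own estimate. It may not hold for patients, prolonged extinction or unpaid blocks.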